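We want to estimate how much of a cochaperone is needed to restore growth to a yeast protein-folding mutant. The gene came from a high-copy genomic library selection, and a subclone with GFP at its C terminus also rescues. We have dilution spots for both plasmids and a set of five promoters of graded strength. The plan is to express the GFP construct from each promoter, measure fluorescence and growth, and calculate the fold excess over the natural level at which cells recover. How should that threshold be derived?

The standard approach plots growth against fluorescence, but it assumes that the fusion acts like the natural protein, which neither plasmid has established.

Write rescue as R = f(a × c), where c is abundance and a is suppressing activity per molecule. If recovery requires a × c to reach T, the threshold is c = T/a. A library fragment ending inside the gene adds a vector-encoded tail, which may change a. GFP also changes the terminus and may do likewise. Both plasmids could therefore rescue while the wild-type value of a is effectively zero, leaving no threshold to find.

Establish that the normal protein works before titrating it.

1. Sequence both library junctions, confirm the native start and stop, and translate any frame entering the vector to its first stop.
2. Clone the whole wild-type gene, untagged, with its own promoter and 3′ UTR, into that vector.
3. Plate it alongside both existing plasmids and empty vector.

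If it rescues comparably, titrate the untagged protein, measuring its fold excess by antibody or mass spectrometry. Otherwise, your planned curve gives a threshold for the GFP fusion alone.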